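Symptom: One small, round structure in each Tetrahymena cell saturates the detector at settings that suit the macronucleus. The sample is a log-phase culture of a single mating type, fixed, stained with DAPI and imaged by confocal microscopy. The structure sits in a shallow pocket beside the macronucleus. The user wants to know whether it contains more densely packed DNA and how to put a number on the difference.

The usual approach is to read DAPI brightness as a guide to DNA concentration, which fails wherever DNA takes up the dye poorly. That appears to happen in the Pdd1p-positive heterochromatin bodies of developing macronuclei. They are DAPI-dim yet stain intensely with an anti-DNA antibody, so they are probably DNA-rich. They need the antibody, backed by fluorescence in situ hybridization (FISH), since the unexplained bias could affect other dyes.

Those bodies form during conjugation, however, and a growing culture of one mating type has no developing macronuclei. The bright structure is the micronucleus, whose condensed chromatin stains well. Continue with DAPI.

1. Lower the laser power or gain until no nuclear pixels saturate.
2. Image a central section through each nucleus at the same settings.
3. Measure the mean intensity of each, and subtract background.
4. Divide the micronuclear value by the macronuclear value for each cell.

A ratio above 1 is consistent with denser packing. Report it as relative staining, and do not confuse it with total DNA per nucleus.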